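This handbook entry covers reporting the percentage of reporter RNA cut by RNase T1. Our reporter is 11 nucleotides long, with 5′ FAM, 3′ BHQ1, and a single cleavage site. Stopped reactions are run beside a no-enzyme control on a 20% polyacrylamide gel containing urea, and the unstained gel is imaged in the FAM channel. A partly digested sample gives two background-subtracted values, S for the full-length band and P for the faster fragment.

1. Measure relative brightness on the gel itself by running equimolar intact and fully cut reporter. BHQ1 can lose most of its quenching during electrophoresis, probably through chemical modification, leaving intact reporter more than half as bright as product.
2. Divide the cut standard's signal by the intact standard's to obtain f. Repeat this for each new probe or protocol, since the value may not transfer.
3. Report 100 × P/(P + f × S), which accounts for the remaining quenching. Never substitute a solution or FRET-derived factor, because either can greatly underestimate cleavage.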